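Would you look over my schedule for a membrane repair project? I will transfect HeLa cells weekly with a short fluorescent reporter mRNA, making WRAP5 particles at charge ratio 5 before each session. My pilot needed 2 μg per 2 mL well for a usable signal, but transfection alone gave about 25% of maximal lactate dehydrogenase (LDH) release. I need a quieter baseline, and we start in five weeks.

Use those five weeks to age the particles. Mixing before each session may be raising your baseline, because assembled WRAP5:mRNA particles can lose much of their toxicity in the refrigerator yet remain effective. Prepare staggered batches so that each spends one to three months at 4 °C before use. This rests on sparse evidence, so first run a month-old batch beside a newly mixed one, at equal doses on the same plate. Switch schedules if LDH drops enough for your assay and the reporter stays usable. Losing both signals suggests lost material.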